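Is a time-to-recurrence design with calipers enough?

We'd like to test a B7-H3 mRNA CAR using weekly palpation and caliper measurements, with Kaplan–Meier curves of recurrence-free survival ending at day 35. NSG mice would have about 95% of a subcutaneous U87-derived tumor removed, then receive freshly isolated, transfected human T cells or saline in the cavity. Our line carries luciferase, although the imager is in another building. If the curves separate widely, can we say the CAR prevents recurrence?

You could get widely separated curves with a receptor that does nothing. In this model, locally injected unexpanded human T cells clear most or all remnants in about a month with no CAR at all. Simply replacing saline with mock cells invites the opposite mistake, because both groups may end up tumor-free and hide a working CAR. Using calipers doesn't change that. Responding mice also develop graft-versus-host disease, sometimes fatally, which would complicate your survival curves.

Here is how I'd redesign it.

1. Prepare B7-H3 CAR, irrelevant-CAR and mock cells from a single donor. Keep the mock group even if those cells hardly kill in culture, because that assay doesn't reveal their activity in the mouse.

2. Give all three about five days of activation and expansion, transfecting the day before injection. Roughly half of control tumors will still vanish, so you need a different primary readout too.

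3. Randomize mice with comparable remnants. Begin with one local injection at surgery, counted as day 0, and another on day 5.

4. Use the imager. Small remnants under a fresh wound are hard to measure with calipers, and weekly visits would miss most of the useful period. Take repeated images from day 2 to day 8.

5. Compare log bioluminescence against both cell controls. With two doses of expanded cells, control regressions start around day 8, whereas cells expressing three tumor-targeting mRNA CARs shrink tumors during days 2–8.

6. Carry on imaging and recording recurrence afterward. The early window isn't established for other CARs, so yours could act later. Follow-up also picks up relapses and can still show an advantage for expanded CAR cells.

Make the trip to the other building, use early burden against mock cells as your primary comparison, and keep the recurrence curves as a late outcome.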